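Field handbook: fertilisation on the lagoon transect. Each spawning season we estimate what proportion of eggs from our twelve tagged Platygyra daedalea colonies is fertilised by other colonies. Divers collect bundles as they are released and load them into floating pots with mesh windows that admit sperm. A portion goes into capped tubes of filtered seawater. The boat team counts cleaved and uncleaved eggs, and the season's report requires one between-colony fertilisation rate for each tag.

A few percent cleavage can be entirely self-fertilisation even when the tubes read zero. Only offspring genotypes identify the sperm source.

1. Keep mothers separate, log spawning times, and biopsy donors and gravid neighbours to identify plausible fathers.
2. Match each pot with that colony's tube, and keep washed, sperm-free eggs to detect parthenogenesis.
3. Record cleavage stages at three and six hours, because selfing can start late. This delay is poorly documented, so watch your tubes for new two-cell embryos.
4. Isolate embryos by the four-cell stage, before they fragment easily, and rear them for 36 hours.
5. Genotype larvae and adults at several hundred SNPs. Compare CERVUS and COLONY, validated on known crosses, allowing selfing, errors and unsampled fathers so that neighbours are not wrongly credited.
6. Check the assignments. Selfed larvae have only maternal alleles and about half her heterozygosity, while clones retain nearly all.
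7. Report total fertilisation multiplied by the outcrossed fraction. Without genotypes, label the total an upper bound that could all be selfing.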